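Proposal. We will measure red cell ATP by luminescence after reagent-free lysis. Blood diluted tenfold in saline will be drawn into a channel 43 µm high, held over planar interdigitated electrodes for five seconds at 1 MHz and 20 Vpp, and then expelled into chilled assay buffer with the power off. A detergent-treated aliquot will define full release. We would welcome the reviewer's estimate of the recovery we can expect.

Review. My estimate turns on the word "held". The sample will rest in a treatment that is concentrated in narrow zones and that also exerts a force on it. Where such a force points out of the active zones, material leaves them, and nothing brings it back.

For red cells in saline at 1 MHz, the active zones are the electrode edges, and negative dielectrophoresis points towards the quiet electrode centres. I expect poor recovery, possibly little above background. The applicants might blame ATP breakdown or an inadequate voltage, although 20 Vpp can completely lyse cells that flow across successive edges. A longer hold would risk lysis by heating.

I recommend energising the electrodes while the sample is pumped through, and establishing the operating point first. Start at 1–2 mm/s and verify that intact cells exit without power. At the highest voltage, wait several transit times, then film both ends. Cells should keep arriving at the inlet and disappear from the outlet, without gathering on the electrodes. Lower the voltage about 1 V at a time to find where this stops being true, with short runs and an outlet well under 50 °C. Repeat at several speeds, because the requirement rises with speed. Collect lysate for ATP only at a voltage and speed whose effluent count shows no intact cells.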